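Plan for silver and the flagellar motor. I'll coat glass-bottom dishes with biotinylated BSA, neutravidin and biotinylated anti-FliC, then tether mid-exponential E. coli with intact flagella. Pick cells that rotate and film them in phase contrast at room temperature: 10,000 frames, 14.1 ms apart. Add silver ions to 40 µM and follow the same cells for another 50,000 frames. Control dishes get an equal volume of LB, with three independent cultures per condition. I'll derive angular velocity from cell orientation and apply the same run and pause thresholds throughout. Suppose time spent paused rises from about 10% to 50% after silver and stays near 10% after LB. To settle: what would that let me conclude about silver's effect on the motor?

The readout depends on each cell turning about a single anchored filament. With intact flagella and an antibody-coated surface, some cells will be caught by several, so could the pauses be mechanical? To explain this result, extra attachments would have to accumulate after silver addition but not after LB.

A cell anchored at two separate points generally cannot make full turns, so choosing rotating cells removes most of those at the outset. Any remaining drag or occasional snagging is already included in that cell's baseline, about 141 seconds of recording with 10% spent paused. A second filament could catch during the following 705 seconds, or roughly 12 minutes, and adding liquid might encourage that. However, the control dishes have the same coating, flagella, added volume and observation time, and their pausing stays near 10%. New tethers therefore contribute little over this period, and there is no good reason to expect 40 µM silver to make antibody capture so much more frequent that it accounts for another 40 percentage points. Tethering is not a credible explanation for the rise.

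The sampling suits the measurement. At about 71 frames per second, a cell turning at roughly 10 revolutions per second moves about 50 degrees per frame, so rotation and pauses are readily distinguished using fixed thresholds. I'll calculate the before-and-after change for each cell, summarise by culture, and compare the three silver cultures with the three controls.

If the rise is consistent across cultures, I can conclude that adding 40 µM silver impairs flagellar motor rotation within minutes, increasing time spent paused about fivefold and cutting time spent rotating from about 90% to 50%. Whether silver acts on the motor proteins or on the proton motive force driving them is a follow-up question. The result establishes that silver makes the motor stall more of the time.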